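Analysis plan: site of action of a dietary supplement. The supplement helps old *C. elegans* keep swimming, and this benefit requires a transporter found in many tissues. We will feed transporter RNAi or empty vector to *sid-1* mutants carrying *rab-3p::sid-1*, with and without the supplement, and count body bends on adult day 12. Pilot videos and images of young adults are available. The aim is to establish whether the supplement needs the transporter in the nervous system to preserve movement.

The day 12 endpoint falls about a week after *rab-3* transgenes can begin expressing in the intestine. Because *rab-3p::sid-1* animals can also respond to intestinal RNAi, losing the supplement's benefit could reflect knockdown in neurons, gut or both. Omitting the transgene would remove any leak too, so that comparison cannot settle the site.

We will define the benefit as the difference in mean bend rate between supplemented and untreated worms, and estimate how much RNAi reduces it. Five checks will precede any tissue assignment.

1. We will image a promoter reporter on adult days 1, 5, 10 and 12, paying attention to the posterior intestine. Age-matched nontransgenic animals will establish autofluorescence.
2. We will challenge the experimental strain with RNAi against *elt-2* (intestine), *bli-3* (hypodermis) and *unc-112* (muscle), alongside RNAi-competent and unrescued animals. Functional knockdown can occur without visible fluorescence.
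3. We will quantify silencing of a fluorescent reporter in neurons and other tissues through day 12, with and without supplement. This check carries the most weight for specificity, since developmental phenotypes may miss expression that starts later.
4. Unrescued mutants will undergo the same assays. They can retain some intestinal silencing, so we will confirm that transporter RNAi leaves their swimming and supplement response unchanged.
5. We will repeat the swimming experiment in *rde-1* mutants rescued with *nhx-2p::rde-1* and verify intestinal knockdown. A comparable loss of benefit would make the gut a sufficient explanation without excluding neurons. A preserved benefit would favor neurons.

We will name neurons only if silencing remains confined to them through the endpoint or independent evidence excludes other tissues. Otherwise, we will report a requirement in transgene-expressing cells, possibly including the aging intestine. Evidence for this leakage is limited to a few lines and its contribution to late-life phenotypes is unmeasured, so we will apply no numerical correction.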